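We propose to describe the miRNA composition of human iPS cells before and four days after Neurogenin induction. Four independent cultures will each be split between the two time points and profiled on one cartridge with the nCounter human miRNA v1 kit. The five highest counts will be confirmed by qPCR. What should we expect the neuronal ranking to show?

Reviewer's comment: Cartridge differences are no concern, since all samples run together. However, one detection procedure is being trusted to inventory many sequences. Whatever it recovers poorly will look scarce, enlarging everything else's share. Bacterial genomes assembled from short reads likewise seem nearly complete while lacking many tRNA genes, which sit in repeats that the reads cannot span.

Here, expect a plausible ranking with the wrong leader. Limited evidence shows that this kit can miss miR-124, for unknown reasons, when qPCR puts it near four fifths of neuronal miRNA. Other shares would read about five times too high.

Please choose qPCR targets from biological expectation too, starting with miR-124. Include two anchors well measured on both platforms, such as miR-96 and miR-302a. In every sample, average the estimates given by anchor counts × 2^(anchor Cq − miR-124 Cq), insert the result, and recalculate all shares.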